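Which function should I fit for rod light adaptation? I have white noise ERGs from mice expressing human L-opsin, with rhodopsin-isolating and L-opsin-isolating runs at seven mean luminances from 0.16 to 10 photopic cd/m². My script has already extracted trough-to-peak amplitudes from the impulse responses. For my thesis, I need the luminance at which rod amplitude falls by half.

Best answer: First decide which points belong in the fit. At about 2.5 to 10 cd/m², the rhodopsin response can resemble an inverted cone response of nearly full size. Your script would count that as rod amplitude, distorting the halfway estimate.

Correlate each trace with your dimmest rod response and with the negated L-opsin response at matching luminance, keeping the sign of r. Fit only rod-shaped responses above noise, and show inverted ones separately, neither flipped nor zeroed. Results are mixed across laboratories, so check where, and whether, your traces reverse.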